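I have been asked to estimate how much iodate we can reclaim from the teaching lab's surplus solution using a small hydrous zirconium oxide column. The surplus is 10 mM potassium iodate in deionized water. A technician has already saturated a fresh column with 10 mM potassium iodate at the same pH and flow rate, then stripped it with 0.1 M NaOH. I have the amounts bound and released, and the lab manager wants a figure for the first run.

Can I carry this recovery over? The iodate that resists alkali depends on how the column was loaded. Concentrated pure iodate leaves a residue that largely disappears with more dilute, sulfate-bearing feed, so a test like this would understate recovery from such water. Our surplus, however, is itself 10 mM iodate with nothing competing, and the technician's loading reproduces the job. I will divide the amount released by the amount bound and apply that fraction to the first run's uptake. Whatever stayed on the test column represents a loss we should expect too.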